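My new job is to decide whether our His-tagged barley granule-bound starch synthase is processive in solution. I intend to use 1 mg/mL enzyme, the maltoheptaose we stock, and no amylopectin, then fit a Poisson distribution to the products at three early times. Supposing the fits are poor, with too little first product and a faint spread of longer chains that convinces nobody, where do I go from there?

The fit gives every rung of the ladder the same rate constant. If an intermediate is consumed faster than its precursor, it stays scarce and later products arrive early. An enzyme that holds on to its chain leaves much the same trace, so a failed fit can't tell me which is happening.

With this enzyme I would be starting at the worst place. It looks distributive on short chains, and its activity hardly changes up to seven units, DP7. At DP8, my first product, activity rises almost threefold and processivity appears to begin. I know of no explanation for that. Loading more sample would only sharpen an ambiguous pattern, and tempt me to assign the whole excess to processivity.

I need to replace DP7 with acceptors on either side of it. I'll run DP8 and maltotriose at 5 mM with 7.5 mM ADP-glucose, allowing about one hour and six hours respectively, sampling from a few percent conversion and discarding anything taken after the donor is gone. In place of Poisson, I'll simulate release after every step using rates measured for each length at subsaturating acceptor. Beyond my longest acceptor I'll hold the rate constant, then vary it to see whether a tail could be explained that way. After comparing both reactions with the model at matched glucose incorporation, I'll claim support for processivity on DP8 only if its share of multiple additions stays positive when extrapolated to zero conversion.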